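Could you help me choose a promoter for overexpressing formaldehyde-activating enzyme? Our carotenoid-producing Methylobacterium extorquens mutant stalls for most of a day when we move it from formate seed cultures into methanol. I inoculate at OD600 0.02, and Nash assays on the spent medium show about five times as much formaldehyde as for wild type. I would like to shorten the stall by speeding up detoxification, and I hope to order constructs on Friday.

All your formaldehyde readings come from outside the cells. A mutant that loses metabolites too readily can give that fivefold excess while its internal pool and viability stay normal. Your constructs might then target a toxicity that does not exist, so look inside before ordering.

1. Repeat the switch with mutant and wild type at an OD600 near 0.2, since your usual inoculum gives too little biomass during a stall. Match lanthanide levels, which can shift internal peaks roughly threefold.
2. Withdraw over 5 mL every two to three hours throughout the lag. Wild type spikes briefly too, and internal peaks can come hours before external ones.
3. Record OD600 and plate for colony counts each time.
4. Promptly spin 5 mL at 16,000 × g. Remove all supernatant and save it for Nash and formate assays.
5. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Pilot that volume so wild type reads clearly above blank.
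6. Bead-beat five times for one minute, with two minutes on ice after each round, then spin out debris.
7. In triplicate, incubate 50 µL lysate with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards.
8. Multiply lysate concentration by resuspension volume, then divide by total cell volume, which is cells harvested × mean cell volume from microscopy.
9. Check spike recovery and estimate carryover as residual medium volume × external concentration. Expect roughly half a millimolar in wild type growing exponentially on methanol.

If internal formaldehyde exceeds wild type's as viability falls, your constructs are worth trying, especially if methanol consumption pauses. If both stay normal and external formate is also high, investigate carbon loss first. These interpretations rest on correlations in few mutants, so judge against your own control.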